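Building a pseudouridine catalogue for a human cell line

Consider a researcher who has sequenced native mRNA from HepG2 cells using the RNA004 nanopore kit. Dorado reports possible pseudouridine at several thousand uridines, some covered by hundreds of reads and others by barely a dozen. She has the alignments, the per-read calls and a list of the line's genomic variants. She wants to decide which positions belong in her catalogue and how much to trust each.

It seems prudent to confirm each call by looking for U-to-C errors, as was done with RNA002. The newer basecalling largely eliminates those errors, however, and a completely modified site may mismatch in just a few reads per hundred. Low mismatch should carry no penalty. Nor should C reads be added to the modified tally, since variants and misplaced reads also produce them.

The useful comparison is with unmodified RNA, transcribed in vitro and analysed with the same settings. Discard variant positions and demand 20 valid reads, those matching the reference and classified as modified or canonical. Divide modified by valid reads, then subtract the control's false-positive rate for the 9-mer centred there. Retain results of 20% or more, highest first.

Suppose 18 of 60 valid reads are modified. A background of 2% leaves 28%, which passes, whereas a background of 15% leaves 15%, which fails.

Only independent evidence, such as chemical mapping in HepG2, makes a passing site high confidence. Because laboratories disagree on how widely this behaviour holds, readers should test important contexts with paired modified and unmodified oligonucleotides.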